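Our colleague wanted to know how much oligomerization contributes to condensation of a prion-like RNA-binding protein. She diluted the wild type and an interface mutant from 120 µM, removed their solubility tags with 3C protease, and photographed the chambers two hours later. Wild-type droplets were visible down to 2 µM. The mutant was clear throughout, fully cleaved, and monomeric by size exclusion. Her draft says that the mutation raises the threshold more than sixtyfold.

The sixtyfold claim should come out, because it assumes that the clear chambers would have stayed clear. With oligomerization disrupted, a protein of this kind can take 10–12 hours to form droplets after losing its tag, probably because nucleation is slow. Several of her mutant samples may already be above threshold. The column cannot exclude this, since protein can remain monodisperse for most of the delay. All she can say is that no droplets had appeared by two hours and the mutant's threshold is unknown.

If the chambers have stayed sealed at a steady temperature, she should photograph both constructs together once at least 12 hours have passed. Otherwise, she should repeat the experiment overnight, sealing straight after protease addition so that drying cannot concentrate the samples. Ideally, the repeat would take the still-tagged mutant to 300 µM or more.

Twelve hours is not known to ensure equilibrium, so she should recheck at 24 and continue if the boundary is falling. After confirming that the objects are round droplets, she can bracket each apparent threshold between neighboring clear and condensed samples, stating buffer, temperature and incubation time.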